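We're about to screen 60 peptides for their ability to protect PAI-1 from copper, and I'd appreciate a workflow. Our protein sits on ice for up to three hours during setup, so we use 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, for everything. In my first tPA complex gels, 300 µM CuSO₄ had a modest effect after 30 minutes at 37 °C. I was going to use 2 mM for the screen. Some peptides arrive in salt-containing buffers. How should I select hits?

Lower the ammonium sulfate during the challenge before you raise the copper. Your buffer preserves PAI-1 on ice, but it also blocks much of the damage that your peptides are meant to prevent. The dose that halves activity in half an hour is above 1000 µM at 250 mM salt and only about 150 µM at 100 mM.

1. Keep 10 µM PAI-1 cold in your present buffer throughout setup.
2. Prepare copper in 17 mM MOPS at 1.67 times each final dose, covering zero and 5–1000 µM final. Copper can lower the pH by 0.2 units, so adjust the solutions to give pH 7.4 at 37 °C.
3. Start each reaction by mixing 16 µL of protein with 24 µL of copper solution. You now have 4 µM PAI-1, 50 mM MOPS and 100 mM ammonium sulfate.
4. Run a parallel series at 250 mM salt. The midpoints above come from limited measurements, and this checks that dilution restores sensitivity. If the low-salt curve is flat, recheck its salt content first.
5. Incubate for exactly 30 minutes at 37 °C, add equimolar tPA, and quantify the complex by non-reducing SDS-PAGE.
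6. Divide each background-subtracted intensity by that of the incubated copper-free control. Plot the fractions against log copper and interpolate the dose leaving 0.20. Expect it to exceed 150 µM.
7. Confirm that dose with protein that has spent the full three hours on ice, at the concentration you will screen.
8. Include peptides within the 24 µL addition. Count the salt each contributes and match it in the controls, because extra ammonium sulfate could pass for protection.
9. Test each peptide with and without copper, and select those whose ratio reproducibly exceeds that of their matched vehicle. Follow up with half-lives under both conditions, since a peptide may also change baseline stability.

If you move to a chromogenic readout, use slightly more tPA and control for copper interference.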